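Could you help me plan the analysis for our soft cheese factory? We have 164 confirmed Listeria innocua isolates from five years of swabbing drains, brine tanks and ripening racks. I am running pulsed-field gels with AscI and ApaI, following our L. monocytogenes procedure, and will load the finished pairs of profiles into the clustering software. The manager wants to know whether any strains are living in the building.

Load every isolate with an acceptable AscI profile, paired or not. Entire L. innocua clones can fail with ApaI, so waiting for pairs could erase your main resident.

1. Cluster the AscI profiles using Dice similarity, UPGMA and 1.5% position tolerance, and group indistinguishable patterns.
2. Repeat each failed ApaI digest once from a fresh plug, beside DNA known to cut with ApaI. Your XbaI size standard cannot serve this purpose.
3. If ApaI fails again while the control cuts and that plug digests with AscI, keep the isolate. Its pulsotype is its AscI pattern plus "ApaI non-typeable". A failed control means fixing the run, and failure with both enzymes implicates the plug.
4. Sequence representatives from different dates, since shared failure does not establish identity.
5. Apply a persistence threshold chosen beforehand, such as recurrence over six months or more, and mark calls based on one enzyme.

Before briefing the manager, compare your list with one from AscI alone and explain any missing types. Mention that repeated introduction can also cause recurrence.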